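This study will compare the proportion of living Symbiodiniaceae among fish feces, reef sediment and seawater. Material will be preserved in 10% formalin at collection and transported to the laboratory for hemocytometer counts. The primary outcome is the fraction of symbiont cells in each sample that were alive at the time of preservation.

Symbiodiniaceae fixed alive in 10% formalin reportedly retain their exclusion of trypan blue, unlike cells that died beforehand. We will therefore stain preserved aliquots at 0.16% for five minutes and define the outcome as golden-brown cells divided by golden-brown plus blue cells. Morphology will serve for identification, since scoring intactness would probably overstate viability. Given the sparse validation, healthy cells, heat-killed cells and known mixtures will undergo matching fixation, storage and staining. Intactness will replace the primary outcome only if these controls fail to separate.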